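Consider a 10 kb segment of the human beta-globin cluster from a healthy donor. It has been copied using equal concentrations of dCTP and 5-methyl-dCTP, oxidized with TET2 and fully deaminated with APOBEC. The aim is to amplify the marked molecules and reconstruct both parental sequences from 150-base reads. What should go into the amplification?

Let m be the fraction of cytosine positions filled with methylcytosine during copying. Only those are protected, so the converted fraction is 1 − m, or about half. A strand that began with 20% C and 20% G therefore falls from 40% to about 30% GC.

Next, consider what preserves this pattern. Uracil templates A, while protected cytosine templates G. Both dCTP and 5-methyl-dCTP are inserted opposite G, and no further deamination follows. Any mixture of the two thus transmits the same sequence.

Pairing alone suggests that plain dCTP is enough. In practice, it can leave a converted 10 kb template essentially unamplified, whereas including 5-methyl-dCTP in this PCR can make amplification efficient. That step is empirical, and stabilization of the AT-rich duplex is only a possible explanation.

Borrowing the copying ratio divides 200 µM into 100 µM dCTP plus 100 µM 5-methyl-dCTP, with the other nucleotides at 200 µM each. The long-range polymerase must accept both uracil templates and the methylated nucleotide. Neither the best ratio nor the gain is established, so check full-length yield against a plain-dCTP tube.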